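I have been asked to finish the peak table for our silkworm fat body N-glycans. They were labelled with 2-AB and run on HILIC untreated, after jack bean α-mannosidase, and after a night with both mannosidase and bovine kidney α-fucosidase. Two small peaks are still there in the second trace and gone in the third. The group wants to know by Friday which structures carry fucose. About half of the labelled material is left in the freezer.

Writing "fucosylated" beside both peaks could count glycans that have no fucose. Kidney fucosidase can contain up to about 0.2% β-N-acetylglucosaminidase, probably enough overnight to remove a terminal GlcNAc and let mannosidase consume the exposed arm. I don't know whether our lot does this. I will digest a fresh aliquot with glucosaminidase alone, beside an untreated control, since a shift reveals terminal GlcNAc. Fucose could be there too, so I also need masses: fucose adds 146.06 Da and GlcNAc adds 203.08 Da. Until then, both peaks stay out of my fucosylated total.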